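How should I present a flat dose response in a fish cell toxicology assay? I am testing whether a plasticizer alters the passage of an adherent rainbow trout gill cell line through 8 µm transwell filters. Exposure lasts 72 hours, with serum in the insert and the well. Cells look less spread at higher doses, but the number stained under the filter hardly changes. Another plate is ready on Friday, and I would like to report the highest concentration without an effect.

First find out whether the response is still flat once you include the lower wells. Reduced spreading may signal weaker attachment, and three days in serum gives cells time to pass through and drop away. Extra arrivals could therefore be accumulating below an unchanged filter. Evidence for this comes from a small range of mammalian cells, so your own plate must settle it for trout.

On Friday, remove the inserts carefully and score them normally. Save the medium underneath, centrifuge it, and count viable floaters. Fix the well bottoms with 70% ethanol, give them two gentle PBS washes, and score roughly eight random fields, or the whole bottom if cells are scarce.

For each surface, total cells equal the field average times surface area over field area. With U for the underside and D for bottom plus floaters, plot U, D, and U + D against dose. Staining missed the fraction D/(U + D).

If D is negligible throughout, your original reading stands. If it climbs, those doses have an effect, though you should check survival, division, and motility separately before calling it faster movement.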